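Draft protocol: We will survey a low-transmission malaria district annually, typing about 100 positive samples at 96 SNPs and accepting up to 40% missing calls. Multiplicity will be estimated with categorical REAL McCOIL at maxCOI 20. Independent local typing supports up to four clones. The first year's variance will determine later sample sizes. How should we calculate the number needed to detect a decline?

Comments: Your calculation would inherit the spread of estimates fitted over an unrealistically broad range. A few extreme errors can dominate a variance. Here, simulations indicate that a generous cap can give very high values to single clones without heterozygous calls, especially with many missing or minor-allele calls, although the cause is unconfirmed. An affected baseline would inflate your sample size and could create a false decline later. Secure the estimates first.

1. Set maxCOI to 4 and M0 to 2.
2. Tabulate missing, heterozygous and homozygous minor-allele fractions, and query high estimates with little heterozygosity.
3. Repeat with other caps and starts, raising the cap only where heterozygosity supports more clones.
4. Calculate sample size from the checked estimates, counting infected, genotyped people.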